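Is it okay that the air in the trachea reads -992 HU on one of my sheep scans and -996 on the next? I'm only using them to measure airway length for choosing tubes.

Yes, that's fine. Air is nominally -1000 HU, and readings of -992 and -996 are both normal inside the trachea. A 4 HU difference is ordinary variation from noise, scatter and where you place the region of interest. The airway wall is hundreds of HU denser than the lumen, so the shift won't affect your lengths, and there's no need to recalibrate or rescan.

A few other things matter more when choosing tubes:

- Measure along the airway centreline on a sagittal or curved reformat, ideally from slices of about 1 mm. Counting axial slices underestimates the length wherever the airway runs obliquely.
- Keep the head and neck close to the position you'll use during the procedure, because flexion and extension can move the tube tip by a few centimetres.
- Find the tracheal bronchus, which in sheep supplies the right cranial lobe and leaves the trachea several centimetres above the carina. For an ordinary endotracheal tube, keep the tip 2 to 3 cm above that opening, with the cuff fully below the larynx.
- Include the distance from the mouth to the larynx, plus a little for tying in and the connector.

While you have the scans open, measure the narrowest tracheal diameter on a lung window and compare it with the tube's outer diameter, since the labelled size is the inner one.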